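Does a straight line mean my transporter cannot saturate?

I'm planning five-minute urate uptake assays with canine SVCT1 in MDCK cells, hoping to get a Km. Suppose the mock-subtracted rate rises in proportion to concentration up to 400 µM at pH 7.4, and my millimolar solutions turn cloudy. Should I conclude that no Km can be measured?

That line would give only Vmax/Km. More urate dissolves at pH 10, where human and mouse SVCT1 in HEK293 cells can maintain five-minute tracer uptake. Your system might not, so compare mock-subtracted uptake of 10 µM urate at both pH values with matched sodium. If rates are similar, the pH holds and cells stay intact, measure initial rates up to 1.5 mM in Krebs–Ringer with 20 mM CAPS at pH 10. Report the fitted constants as pH 10 values, since equal tracer uptake doesn't establish equal Km. Otherwise, report rate divided by concentration at pH 7.4.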